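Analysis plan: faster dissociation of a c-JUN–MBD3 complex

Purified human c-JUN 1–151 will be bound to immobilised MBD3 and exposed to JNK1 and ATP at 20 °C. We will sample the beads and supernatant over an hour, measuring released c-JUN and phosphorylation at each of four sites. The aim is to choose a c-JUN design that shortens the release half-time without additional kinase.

Ordinarily we would bring sites nearer the docking motif, but in purified c-JUN this leaves slow sites slow, because local sequence outweighs distance. As agreement between labs is incomplete, we will first compare phosphorylation time courses for wild type and a variant with its serine and threonine segments transposed, flanks included. All sites will stay downstream, since upstream ones are strongly inhibited. Release will be measured separately for every design. We will rearrange whole segments if order tracks sequence, alter spacing if it tracks location, and do both if it partly tracks each.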